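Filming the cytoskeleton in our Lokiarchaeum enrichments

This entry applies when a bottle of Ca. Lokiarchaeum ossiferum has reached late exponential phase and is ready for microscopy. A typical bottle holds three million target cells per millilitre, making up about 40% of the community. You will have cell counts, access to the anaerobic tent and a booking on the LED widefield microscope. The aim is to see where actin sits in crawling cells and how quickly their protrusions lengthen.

1. Take original SPY650-FastAct from the freezer. Do not substitute FastAct_X or SiR-actin, which barely label this organism despite their merits in eukaryotes.
2. Split the sample and leave half unstained. The probe slows protrusion growth roughly twofold, so native speeds must come from that half.
3. Add stock to the remainder at 1:1,000. Seal both portions anaerobically in bare glass chambers, since poly-L-lysine hampers movement.
4. Allow at least three hours. These are working conditions rather than optima, but shorter staining is unvalidated.
5. Record near 22 °C under anoxic gas. Locate actin with 50 ms exposures at 640 nm every 10–30 seconds, and film the unstained half by phase contrast.
6. Align frames on the cell body so that crawling is not counted as growth. Draw kymographs and divide length gained by time. Report the stained-to-unstained ratio too, because the size of the slowdown is only loosely known.
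7. Verify specificity. Bacteria and unstained cells should stay dark, and 100–250 ng/ml swinholide A should dim a separate stained aliquot.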